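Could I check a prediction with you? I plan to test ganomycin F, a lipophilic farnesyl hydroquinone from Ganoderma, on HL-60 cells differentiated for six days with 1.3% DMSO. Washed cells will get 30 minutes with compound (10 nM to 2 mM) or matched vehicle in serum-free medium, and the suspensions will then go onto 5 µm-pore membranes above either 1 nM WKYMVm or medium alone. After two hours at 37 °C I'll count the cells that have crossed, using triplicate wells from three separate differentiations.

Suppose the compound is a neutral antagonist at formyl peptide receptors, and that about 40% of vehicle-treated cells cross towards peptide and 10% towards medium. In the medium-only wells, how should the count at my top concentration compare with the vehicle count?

A neutral antagonist should do nothing without an agonist, so receptor pharmacology alone predicts about 10% crossing in both sets of medium-only wells. That assumes the cells are equally healthy, though, and matching the vehicle only cancels the effect of the solvent.

At 2 mM, you have roughly 0.6 to 0.7 mg/mL of a molecule with a polar head and a greasy tail, with no albumin to bind it. Assuming a million cells per mL, that is roughly a hundredfold or greater molar excess over their membrane lipid. It will load and disrupt membranes, and the hydroquinone can also oxidise to a reactive quinone and generate peroxide. Such compounds commonly injure cells at tens of micromolar. Exposure also lasts the full two and a half hours, because the compound goes onto the membrane with the cells.

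Limited solubility is unlikely to rescue them. Much of the dose may form droplets or precipitate, but these will keep feeding compound into the cells and could also obstruct pores.

I would expect the top-dose count to be far below vehicle, probably near zero, because the cells are dead or immobilised. Migration towards WKYMVm will collapse too, which could be mistaken for antagonism. Measure viability across the series after the same serum-free exposure, using dye exclusion because hydroquinones can reduce tetrazolium reagents directly. Interpret only concentrations that leave viability and basal migration intact, and check that these spare migration towards an unrelated attractant such as LTB4.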